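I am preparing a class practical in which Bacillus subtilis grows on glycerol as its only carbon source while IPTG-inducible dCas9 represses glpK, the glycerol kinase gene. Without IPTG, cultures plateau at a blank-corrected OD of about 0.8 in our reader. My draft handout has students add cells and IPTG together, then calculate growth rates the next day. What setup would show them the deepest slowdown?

Have students add IPTG once exponential growth on glycerol has just begun, while blank-corrected OD is still below 0.1. With your plateau, that leaves the three or so doublings needed to dilute existing kinase.

Supplying IPTG from the outset can produce a milder defect, perhaps by favoring cells that repress poorly. Waiting may lower the slowest rate almost twofold, but this is not established for Bacillus, so rehearse both schedules. Score each by its smallest short-window slope of ln(OD) after induction, against an induced non-targeting strain at comparable density.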